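When does something vanish without going away? In a young minipig, brain sites labelled near the outer edge of a skull opening may be invisible months later. The growing skull has shifted over them, and the label is wrongly thought to have failed.

Genes can vanish similarly. Ancient plaque genomes assigned to one gum bacterium include many from a sister species that lacks certain virulence genes. Those genes then seem absent from the bacterium's past. Each comparison has silently swapped its subject.

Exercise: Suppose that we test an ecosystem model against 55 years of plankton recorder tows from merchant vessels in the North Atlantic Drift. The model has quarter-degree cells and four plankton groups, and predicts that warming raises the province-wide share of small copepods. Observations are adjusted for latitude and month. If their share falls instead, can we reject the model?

Solution: The observations, unlike the model, need not describe the same places throughout. The routes correspond to the skull opening, and newly visited communities to the sister species. Sampling progressively colder water could reverse the trend and condemn a sound model.

That risk is real here. The province warms by around 0.01–0.02°C annually, but adjusted temperatures at recorder locations decline, probably because routes move. Rejection is premature. First fit temperature to month, latitude and year for both the sampled cells and the whole grid, drawn from one product. If the year slopes differ, treat the observed trend as local to the tows, and test the model at those same cells and months.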